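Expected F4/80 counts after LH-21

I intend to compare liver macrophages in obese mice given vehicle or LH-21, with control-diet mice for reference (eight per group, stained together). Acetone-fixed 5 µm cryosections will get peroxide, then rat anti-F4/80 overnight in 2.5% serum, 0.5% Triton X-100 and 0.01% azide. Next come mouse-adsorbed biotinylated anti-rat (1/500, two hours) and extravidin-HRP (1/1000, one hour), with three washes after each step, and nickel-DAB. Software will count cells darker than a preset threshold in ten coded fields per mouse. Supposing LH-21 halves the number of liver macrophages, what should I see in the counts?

You probably won't see a clean halving with this protocol. Expect widespread hepatocyte staining in every group, giving unreliable counts that will most likely understate the effect of LH-21.

The question is whether anything can deposit nickel-DAB without anti-F4/80. Peroxide deals with endogenous peroxidase, and the adsorbed secondary should largely ignore mouse immunoglobulin. However, nothing blocks endogenous biotin. Hepatocytes are rich in biotin-containing carboxylases, which remain accessible in acetone-fixed, Triton-treated cryosections. Extravidin-HRP will bind them directly, and washing won't remove it.

That would be tolerable if the background stayed well below your threshold, but hepatocytes occupy most of each field and nickel-DAB is very sensitive. Dark patches can be counted as cells, or merge with real macrophages and hide them. As an illustration, true counts of 100 and 50, each with 100 false objects added, become 200 and 150, an apparent fall of only 25%. Staining together and coding the fields won't correct that. The background may also differ between groups, because fat droplets displace hepatocyte cytoplasm, and both diet and LH-21 may change steatosis.

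Add an avidin/biotin block before the primary, or switch to a biotin-free, mouse-adsorbed anti-rat HRP polymer. Run sections without primary from each group, and confirm that they give almost no counts at your threshold. You should then see roughly half as many F4/80-positive cells with LH-21 as with vehicle.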